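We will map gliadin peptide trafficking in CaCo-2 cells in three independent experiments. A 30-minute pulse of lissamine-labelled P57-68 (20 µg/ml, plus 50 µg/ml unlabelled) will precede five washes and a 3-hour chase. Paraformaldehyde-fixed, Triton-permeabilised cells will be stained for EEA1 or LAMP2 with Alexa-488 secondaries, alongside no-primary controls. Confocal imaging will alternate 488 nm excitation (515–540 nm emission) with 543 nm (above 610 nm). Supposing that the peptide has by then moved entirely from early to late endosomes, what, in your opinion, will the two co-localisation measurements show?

The label enters by endocytosis, the washes remove most extracellular peptide, and the chase carries the internalised pool onward. Unlabelled peptide may reduce uptake of the label but should not redirect it. Some material may be recycled or cleaved, and the microscope follows lissamine whether or not the peptide is intact. However, this proline-rich sequence is relatively resistant to proteolysis, and fragments retained in late endosomes would report the same location.

Fixation and permeabilisation are the next places where material could be left behind. P57-68 has no lysine, so an N-terminally labelled form will crosslink poorly, and Triton could extract a substantial share. Retention then depends on slower side-chain reactions and association with the fixed vesicle contents. Partial loss would dim the puncta without moving them into early endosomes. Only loss approaching background would erase the comparison. The extent cannot be calculated, but imaging before and after Triton would show it readily.

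At detection, 488 nm light can weakly excite lissamine, which might make peptide vesicles appear positive for either marker. To do so, its emission would have to rival Alexa-488 within 515–540 nm, well below its peak near 590 nm, where it emits almost nothing. Conversely, Alexa-488 is barely excited at 543 nm and emits little above 610 nm. Alternating excitation therefore makes cross-talk negligible, and the no-primary controls would expose any peptide signal in the green channel.

The likeliest result is high co-localisation with LAMP2 and low, near-chance co-localisation with EEA1. Overlap with LAMP2 will be incomplete, since luminal peptide can sit inside a ring of membrane staining and many LAMP2 vesicles will contain no peptide. The fraction of peptide signal within marker-positive vesicles is therefore the clearest measure. It should indicate arrival in the late endosomal or lysosomal compartment, which LAMP2 alone cannot subdivide.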